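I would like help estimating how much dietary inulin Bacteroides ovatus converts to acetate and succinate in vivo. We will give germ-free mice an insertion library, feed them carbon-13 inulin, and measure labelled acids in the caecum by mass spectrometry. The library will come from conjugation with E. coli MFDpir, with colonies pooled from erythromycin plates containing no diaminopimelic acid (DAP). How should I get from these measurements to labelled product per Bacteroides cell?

Ordinarily you would subtract the germ-free background and divide by a Bacteroides qPCR count, but that assumes a single fermenter, which those primers cannot establish. With conjugation-made Bilophila libraries, E. coli can appear in mouse stool DNA despite antibiotic selection without DAP. Should that happen with yours, it might make or consume labelled acids while going uncounted. Whether it came from surviving donor, as seems most plausible, or from a stray strain, your calculation would be in the same trouble.

Before spending the isotope, culture the inoculum and pellets from library-only mice aerobically, which excludes Bacteroides. Use plates with and without DAP, include MFDpir as a positive control, and screen colonies for pir. Sample the mice again at harvest.

When all samples are negative, record the detection limit and divide background-corrected labelled product per gram by Bacteroides cells per gram. When E. coli is present, report the labelling as that of a mixed exposure, and take your per-cell figure from a repeat with pure B. ovatus or a library shown to be donor-free.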